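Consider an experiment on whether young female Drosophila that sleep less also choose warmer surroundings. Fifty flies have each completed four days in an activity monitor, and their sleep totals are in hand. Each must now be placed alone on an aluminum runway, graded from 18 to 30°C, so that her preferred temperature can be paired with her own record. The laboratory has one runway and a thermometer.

Most people would first allow each fly 20–30 minutes, but that custom comes from group assays. A lone fly settles in about three minutes. Leave her undisturbed that long, then read the temperature once where she sits; tracking is unnecessary. With 1–2 minutes of handling, 24–30 flies fit into two hours, so two matching mid-afternoon sessions suffice. Long trials would fill whole days, and because preference rises through the light period, late flies would read warmer. Evidence for this timing is limited, so first compare 3, 10 and 20 minutes using spare flies.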